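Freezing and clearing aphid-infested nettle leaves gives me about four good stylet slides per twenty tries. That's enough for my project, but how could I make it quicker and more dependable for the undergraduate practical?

I'd do the freezing and clearing beforehand and give students screened pieces to stain and mount. At your current rate, a pair trying five samples has about a one in three chance of getting nothing, so screening is the surest improvement. Allow eight to ten starting attempts per pair, and keep your best slides as backups.

To get more from each batch, cage 15 to 20 aphids on a small patch of young leaf overnight, so that most are settled and each piece offers several chances. With the aphids hanging underneath, pour liquid nitrogen on the upper face, since a direct stream tends to knock them off and pull out their stylets. Even then, expect only a third to a half of feeding aphids to leave stylets in place, and check the gain on a batch of your nettles.

Transfer to ethanol chilled on dry ice, and let it warm slowly. Process pieces in multiwell plates, changing solutions by pipette to limit handling. Screen for stylets under a stereomicroscope with transmitted light, including bare pieces, because bodies often break away and leave stylets embedded. Store the good ones in 70% ethanol. Bring them into 50% glycerol for mounting, with coverslip spacers to accommodate any aphids and the nettle hairs.

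If students need to start from live material, have them look for salivary sheaths, which stay behind when the aphid leaves and are much more plentiful. Try 0.2% acid fuchsin in equal parts ethanol and acetic acid overnight, then clear in warm lactic acid and glycerol. That suits two sessions, although it shows where aphids have probed rather than where the tips were at freezing. Rehearse once on your nettles to set the timings.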